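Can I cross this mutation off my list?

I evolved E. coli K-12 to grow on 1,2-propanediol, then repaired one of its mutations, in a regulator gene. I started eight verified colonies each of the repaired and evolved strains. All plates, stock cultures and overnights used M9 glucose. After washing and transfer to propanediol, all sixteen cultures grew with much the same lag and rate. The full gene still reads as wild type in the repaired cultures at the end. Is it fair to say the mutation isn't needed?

A growth curve reports on whichever cells in the inoculum can grow, even if they began as a small minority. That causes trouble when a repaired strain is precultured on the test substrate plus a supplement that rescues growth. Cells with a new mutation that lets them use the substrate can multiply there, and washing keeps them in the pellet. They then produce growth with erratic lags and rates, so a necessary mutation looks dispensable. The remedy in that case is to replace the test substrate in the preculture.

Your cells, however, were kept on glucose and first met propanediol in the assay, so there was no earlier growth on it to enrich such mutants. The rest of your evidence agrees. Chance suppressors would be very unlikely to make eight independent cultures all match the evolved strain, and the repaired gene is unchanged.

So yes, cross it off, and keep your overnight medium. Show the individual curves and report that the mutation is dispensable for growth on propanediol in this background under these conditions.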